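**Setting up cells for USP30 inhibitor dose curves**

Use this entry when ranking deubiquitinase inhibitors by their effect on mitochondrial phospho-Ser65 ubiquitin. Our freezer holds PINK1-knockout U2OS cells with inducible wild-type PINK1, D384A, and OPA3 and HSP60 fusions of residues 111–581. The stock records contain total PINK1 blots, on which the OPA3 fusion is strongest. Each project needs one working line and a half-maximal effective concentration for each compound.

1. **Start with wild type or the HSP60 fusion.** Both engage the TOM import complex. The OPA3 anchor bypasses it, which probably explains why abundant anchored protein can leave ubiquitin and Parkin without detectable phosphorylation, even after depolarization. Picking the strongest band could flatten every dose curve.

2. **Verify that everything from Ile111 onward is present.** Activation depends on the predicted helix there, which packs against the C-terminal extension.

3. **Test all four lines at controlled induction.** Apply vehicle or 10 µM CCCP for three hours. OPA1 cleavage confirms depolarization, and kinase-inactive D384A defines background.

4. **Quantify PINK1, phospho-Ser228 and phospho-ubiquitin separately.** This distinguishes accumulation from activity. Divide each by a mitochondrial loading control, then by the corresponding depolarized wild-type value.

5. **Check the OPA3 lanes yourself.** Evidence on anchors is thin, and other labs report mixed outcomes. If signal appears, titrate induction and compare it with Parkin recruitment, which feedback may amplify.

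6. **Fit dose curves in a depolarized line with confirmed phospho-ubiquitin.** Potency estimates require a measurable, unsaturated signal.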